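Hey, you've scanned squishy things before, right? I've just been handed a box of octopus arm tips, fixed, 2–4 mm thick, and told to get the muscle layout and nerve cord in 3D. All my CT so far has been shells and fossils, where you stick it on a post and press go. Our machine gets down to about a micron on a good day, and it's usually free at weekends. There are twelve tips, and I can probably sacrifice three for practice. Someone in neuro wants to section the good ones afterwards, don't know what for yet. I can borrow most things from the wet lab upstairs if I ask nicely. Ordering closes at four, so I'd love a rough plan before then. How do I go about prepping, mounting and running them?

Stain them with iodine and scan them wet in sealed tubes, since unstained muscle and nerve look much alike when wet. Order Lugol's (or iodine and potassium iodide), sodium thiosulfate, low-melting agarose and thin-walled plastic tubes. Borrow PBS and Parafilm.

Find out what they're stored in, step them into PBS, and stain in 1% iodine with 2% potassium iodide in 0.1 M phosphate buffer, which limits shrinkage. Use about twenty tissue volumes, rocking in the dark. Try your practice tips at one, two and four days. A dim core on a quick scan means they need longer.

Rinse briefly, set each upright in 1% agarose in the narrowest tube that fits, seal it, and let it settle in the scanner for an hour, because movement is what ruins soft samples. Start around 60 kV, 2 to 3 µm voxels and 2,000 to 3,000 projections over a few hours. Expect muscle groups and the cord, but probably not individual fibres.

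Afterwards, destain in 2% thiosulfate and wash well. If muscle contrast disappoints, 1% phosphotungstic acid for a week or more often does better, but it's largely permanent.

Before staining the good nine, ask neuro whether they need antibodies, RNA or electron microscopy. Give them a scanned practice tip to test, and keep a couple unstained until they've answered. If they rule out stains but can use wax sections, try one unstained in closely trimmed paraffin, with a long weekend scan, drift correction and phase retrieval. That varies between labs and tissues and may not work for octopus, so check it against sections before committing the rest.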